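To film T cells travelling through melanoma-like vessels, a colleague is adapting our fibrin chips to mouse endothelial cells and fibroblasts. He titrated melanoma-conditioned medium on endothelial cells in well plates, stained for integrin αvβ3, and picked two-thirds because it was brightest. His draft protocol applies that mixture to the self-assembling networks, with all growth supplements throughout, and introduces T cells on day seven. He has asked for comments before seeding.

Marker expression can keep rising at doses that ruin a vessel network. With half or more conditioned medium, vessels sprout and widen until perfusion becomes unreliable, and at two-thirds the gel may leave the walls. A plate reveals neither failure, so he should start near one-third and let perfusion decide.

He should feed complete medium for 24 hours, then remove supplemental VEGF and FGF from every chip, since one-third is known to work on that schedule. From 48 hours, he should combine one volume of conditioned medium with two of fresh medium carrying the other supplements at 1.5 times normal strength. On day seven, 70 kDa dextran must cross before any T cells enter.

This limit rests on qualitative evidence from one colorectal line and may shift for mouse melanoma. His pilot should therefore cover one-third, a lower fraction and a matched cell-free medium control. It should also test continued VEGF and FGF, with and without conditioning, because some labs obtain perfusable unconditioned networks that way. He should adopt a condition that makes vessels tortuous while reliably passing dye.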